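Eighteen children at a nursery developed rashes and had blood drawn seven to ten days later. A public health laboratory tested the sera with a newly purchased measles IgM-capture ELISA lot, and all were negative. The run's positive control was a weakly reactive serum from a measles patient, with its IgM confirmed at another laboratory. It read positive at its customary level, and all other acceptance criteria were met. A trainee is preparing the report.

**When can passing controls conceal false negatives?**

They can when they are surrogates, such as biotinylated IgM, that generate signal even after the antigen or detection antibody has failed.

**Could that explain this plate?**

No. This positive control is independently confirmed measles IgM serum, which needs every reagent that the children's samples need. Its normal, weakly positive reading shows that the entire chain worked.

**What should the trainee do?**

The trainee should report measles IgM as not detected in all eighteen children, following the normal procedure. No additional control run is needed.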